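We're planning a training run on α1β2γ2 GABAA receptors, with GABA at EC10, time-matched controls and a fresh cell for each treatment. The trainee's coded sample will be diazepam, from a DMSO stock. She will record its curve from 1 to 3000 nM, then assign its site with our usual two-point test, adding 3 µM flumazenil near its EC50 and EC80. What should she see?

Poor washout is the familiar worry, but your fresh cells dispose of it.

A subtler question is whether a short test suffices when one current can contain competing effects. If these nearly balance, a compound looks idle and offers no meaningful EC50 to test at. That probably happens with certain benzodiazepines bearing a 4′ halogen on the pendant phenyl, whose inhibition emerges in full curves with flumazenil.

Your sample, however, is diazepam, the standard clear potentiator at this receptor, and the two-point screen suits exactly such compounds. She should see a curve that rises strongly and may turn down at the highest concentrations, followed by currents close to the GABA-plus-flumazenil baseline at both test concentrations. Let her run it as planned and assign the potentiation to the classical site.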